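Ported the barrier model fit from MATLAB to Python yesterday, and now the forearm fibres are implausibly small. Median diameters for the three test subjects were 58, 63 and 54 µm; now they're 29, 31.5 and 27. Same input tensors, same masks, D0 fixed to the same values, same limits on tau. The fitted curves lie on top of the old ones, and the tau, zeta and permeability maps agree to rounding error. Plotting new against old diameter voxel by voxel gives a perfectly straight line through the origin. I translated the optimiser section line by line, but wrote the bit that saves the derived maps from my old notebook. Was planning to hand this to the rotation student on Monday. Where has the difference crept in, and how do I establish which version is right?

The factor of two is almost certainly in the diameter formula from your notebook, probably a radius saved as a diameter. Your fit is fine, and I'd bet on MATLAB.

1. Compare both export lines with the standard two-dimensional definitions: l = sqrt(D0*tau), S/V = 2*zeta/l and diameter = 4/(S/V) = 2*l/zeta. Using l/zeta or 2/(S/V) gives exactly half.
2. If that line looks right, check whether S/V has been doubled just before it.
3. Give both versions D0 = 1.8 µm²/ms, tau = 2000 ms and zeta = 2. The correct one returns S/V = 0.0667 per µm and a diameter of 60 µm.

Regenerate the maps from your saved parameters, with no refitting. Before Monday, make that example a unit test and annotate the notebook.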